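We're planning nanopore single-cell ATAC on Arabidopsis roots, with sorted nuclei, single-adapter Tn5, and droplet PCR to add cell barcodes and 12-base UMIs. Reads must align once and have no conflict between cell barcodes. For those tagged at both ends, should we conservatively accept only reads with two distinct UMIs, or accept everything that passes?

Most people would fear letting in chimeras, but your alignment and barcode requirements already screen for those.

I'd look instead at your strands having mutually complementary ends. A strand like that can close into a hairpin, and its bare end probably gets extended across whatever tag the other carries. Your one adapter would form the stem, and the UMI would be copied. Demanding distinct UMIs would then reject most of your good double-tagged reads.

Take the second option, because the same UMI at both ends is this chemistry's ordinary product. The share is around four in five dual-barcode reads for mammalian cells on one platform, so measure it in roots. Reverse-complement one tag, calculate the edit distance between UMIs, and choose a match cutoff that few pairs pass after shuffling within cells. Keep unmatched and single-barcode reads too, but let the UMIs correct each other's sequencing errors only in matched reads.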